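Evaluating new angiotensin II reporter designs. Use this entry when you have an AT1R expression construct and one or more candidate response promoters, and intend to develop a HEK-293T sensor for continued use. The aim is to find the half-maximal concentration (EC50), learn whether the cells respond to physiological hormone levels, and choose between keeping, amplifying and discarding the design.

The customary test is a dose-response curve on co-transfected cells, but it badly understates this sensor's sensitivity. Its EC50 is more than a hundred times that of a receptor-integrated pool.

1. Limit transient screening to finding promoters that respond at a high ligand dose. Strong induction there does not give you an EC50.
2. Go straight on to integrating AT1R. Plasmid ratios alter expression and fold induction, but their effect on EC50 is unsettled, so don't depend on titration.
3. Use Sleeping Beauty transposition and about ten days of antibiotic selection. Keep the whole pool, because nearly all the EC50 gain appears without cloning.
4. Transfect the reporter into the pool and measure a full curve. Integrating the receptor alone is enough to reach the subnanomolar range.
5. Examine the output at the concentrations you must detect, because EC50 is not a detection limit.
6. Match the evidence to the final use. For an assay that will itself be transient, use the transient curve. For everything else, approve amplification or abandonment only with the pool's curve in hand.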